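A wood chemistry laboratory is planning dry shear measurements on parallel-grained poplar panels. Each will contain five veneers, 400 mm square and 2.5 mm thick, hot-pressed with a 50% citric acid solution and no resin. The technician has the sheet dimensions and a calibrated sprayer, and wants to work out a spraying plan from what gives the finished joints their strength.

A shear reading reflects the load carried across an interface. Here that load passes through wood polymers esterified by the acid, so strength requires both reagent and intimate contact.

Let the two meeting faces receive solution spreads a and b. The joint then contains 0.5 × (a + b) of acid. A working dose of 67 g/m² requires a + b = 134 g/m². Spraying both faces at that rate doubles the dose and leaves no untreated partner, an arrangement prone to severe delamination.

Arithmetic cannot fix the split. The practical rule is a = 134 and b = 0. Five plies make four joints, so four upper faces each receive 134 × 0.16 = 21.4 g, while all undersides and the top veneer receive nothing.

Drying for six hours at 60 °C removes water. Contact and reaction then come from 180 °C pressing at 1.5, 3.0, 1.5 and 0.5 MPa, lasting 5, 10, 2.5 and 2.5 minutes respectively.

Support for b = 0 is qualitative and confounds location with amount. Identically processed replicates at (134, 0), (67, 67) and (134, 134) would separate the two.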